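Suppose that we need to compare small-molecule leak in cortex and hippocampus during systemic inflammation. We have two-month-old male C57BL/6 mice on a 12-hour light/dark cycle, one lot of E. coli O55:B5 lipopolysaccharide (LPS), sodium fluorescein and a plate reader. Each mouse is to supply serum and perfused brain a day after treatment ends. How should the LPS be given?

The task sets two demands on one treatment: it must disturb an organ measurably and leave the animal alive. We tend to assume that some dose meets both. Yet the lower limit set by detection can meet or pass the upper limit set by survival, and then adjusting the amount only exchanges one failure for the other.

For a single evening injection in these mice, 3 mg/kg may scarcely increase fluorescein entry, making both regions appear unaffected. At 5 mg/kg some leak appears, but animals may die before they can be sampled.

The alternative, known from experience and still unexplained, is to give less and give it twice. Prepare LPS at 0.5 mg/mL in PBS. One hour after lights-off, under red light, inject 2 mg/kg intraperitoneally, which is 100 µL for a 25 g mouse. Give the same volume at the same hour next day, watching weight and humane endpoints. After another 24 hours, inject 100 µL of 100 mg/mL fluorescein subcutaneously, wait 45 minutes, then anaesthetise, collect serum and perfuse.

This can produce consistent leak with negligible mortality, but not every laboratory finds the same. Start with a few mice, and confirm that they survive and show greater brain-to-serum uptake than controls given PBS on both evenings.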